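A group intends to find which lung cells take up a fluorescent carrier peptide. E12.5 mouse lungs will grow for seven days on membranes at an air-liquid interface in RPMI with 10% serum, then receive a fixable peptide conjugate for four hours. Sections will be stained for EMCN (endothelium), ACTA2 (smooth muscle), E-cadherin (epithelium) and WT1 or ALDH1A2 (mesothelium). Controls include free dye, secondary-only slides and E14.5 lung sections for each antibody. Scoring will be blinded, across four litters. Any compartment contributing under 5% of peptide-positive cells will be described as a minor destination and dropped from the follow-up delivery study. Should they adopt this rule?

Before a cell can be scored, it has to survive a week in culture, keep its marker and meet the peptide. An E12.5 lung on a membrane has no blood flow, and RPMI with serum provides no tailored support for its vessels. Endothelium may regress, while mesothelial cells may spread onto the membrane, be lost, or move inward and lose WT1 and ALDH1A2. Either compartment could be scarce by the time the peptide arrives. The E14.5 sections show that the antibodies work, but cannot show that their targets persist in the explants.

The peptide then has to diffuse in from the medium. Surface cells meet it first, whereas epithelium lies behind mesenchyme and vessels receive nothing through perfusion. Low labelling could thus reflect access. Serum proteases might also release labelled fragments, which the free dye control only partly addresses. Washout during staining is less worrying because the conjugate is fixable, and secondary-only slides cover nonspecific secondary binding. Blinding and four litters protect against scorer bias and an unusual litter, but every litter goes through the same culture.

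The largest difficulty comes in the final division. A compartment's share of positive cells depends on its abundance as well as its uptake. Suppose mesothelium makes up 2% of the explant and every one of its cells takes up peptide. If half of all cells are positive, it contributes just 4% and gets dropped despite complete labelling. That could happen even in a perfectly preserved lung, and losses in culture would make it more likely.

They should not adopt the rule. Using the sections already planned, they should count all cells in each compartment and report the fraction that is peptide-positive, comparing each compartment's abundance with the E14.5 sections as a rough guide to depletion. A well-represented compartment with little labelling can be given lower priority for this delivery route. One that labels strongly should stay whatever its share, and one that is depleted or missing should remain in the follow-up as untested.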